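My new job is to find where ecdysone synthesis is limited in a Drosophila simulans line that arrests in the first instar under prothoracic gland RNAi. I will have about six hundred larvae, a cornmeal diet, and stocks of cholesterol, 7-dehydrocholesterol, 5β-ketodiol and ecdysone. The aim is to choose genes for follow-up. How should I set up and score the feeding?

I have to decide how much improvement counts as recovery. If I settle for the first visible gain, I may count animals that still lack what later stages demand. Pooled bacterial editing has this problem: harmful variants in essential genes persist for a while, probably on spare enzyme capacity, so early sequencing makes them look tolerated.

A newly molted larva could be my short-lived survivor. In D. melanogaster, cholesterol or 7-dehydrocholesterol takes most larvae with a broadly weakened pathway into the second instar, probably by feeding residual enzymes. I can only suspect this in simulans, but it would send me after transport genes for nothing. Small second instars stalling on sterols, while ecdysone-fed siblings advance, would reveal it.

I will therefore not locate the defect from one molt. I will run all four compounds and vehicle, recording size and furthest stage just before normal controls pupariate. Provided ecdysone yields ample third instars, I will calculate (precursor − vehicle)/(ecdysone − vehicle) from the third-instar fractions. A leap towards one would bracket a limiting step, and gradually rising values would suggest pathway-wide weakness. Transport genes will head my list only if cholesterol restores essentially normal development.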